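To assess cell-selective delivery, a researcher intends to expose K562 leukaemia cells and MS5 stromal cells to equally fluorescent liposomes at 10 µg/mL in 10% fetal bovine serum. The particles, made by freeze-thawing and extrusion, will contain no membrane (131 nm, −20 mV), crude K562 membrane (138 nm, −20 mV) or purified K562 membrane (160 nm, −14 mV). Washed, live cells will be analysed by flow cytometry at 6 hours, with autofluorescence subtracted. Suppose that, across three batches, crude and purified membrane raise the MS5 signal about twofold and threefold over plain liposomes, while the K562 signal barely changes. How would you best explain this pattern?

My first thought is that leukaemia membrane might bind stroma better than it binds other leukaemia cells, but I want to check whether particle physics could produce the same pattern.

Crude-membrane and plain liposomes have the same charge and differ by only 5% in diameter. That gives about 11% more membrane per particle, far short of a twofold effect. The purified particles have about 50% more area and are 6 mV less negative, which could contribute to their extra uptake. Could they simply settle onto the adherent MS5 cells? I estimate tens of micrometres of settling in six hours, against roughly 400 µm of diffusion, so settling is minor. The larger particles also diffuse slightly more slowly.

Next I wonder whether depletion or saturation hides a K562 response. Taking 10 µg/mL as lipid, I get roughly 5 × 10¹⁰ particles per mL, or 50,000 to 500,000 per cell at ordinary densities. Uptake of even a few thousand per cell would leave most in the medium. Particular receptors could saturate, but an effective new binding route should still add signal above plain liposomes. Each line is also compared with its own control, which largely cancels differences in cell size and general endocytic activity.

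My best explanation is therefore heterotypic adhesion: K562 membrane components give the liposomes some of the parent cell's affinity for stroma, with little self-targeting under these conditions. Integrins such as α5β1 binding MS5-associated fibronectin are plausible candidates, although these data do not identify the molecules. Purification probably enriches the relevant surface proteins, though I am less sure of that increment because size and charge also shift. I would report preferential enhancement of association with MS5 cells, since this flow measurement includes both bound and internalised particles.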